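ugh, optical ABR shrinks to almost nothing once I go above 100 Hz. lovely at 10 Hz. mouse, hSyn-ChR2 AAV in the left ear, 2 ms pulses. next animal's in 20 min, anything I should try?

This is most likely ChR2's kinetics. It takes around 10 ms to close and desensitises during trains, so above 100 Hz the neurons miss pulses and lose the synchrony an ABR needs. A lovely 10 Hz response says your expression and light delivery are working.

For the next animal, try 1 ms pulses, then 0.5 ms if the response holds, to reduce lingering depolarisation. Run a quick intensity series at 10 Hz and pick a level just below saturation, as shorter pulses may need more peak power. Then step through 20, 50, 80, 100, 150 and 200 Hz. At the higher rates, use roughly 100 ms bursts separated by half a second to a second of darkness, and collect about 1,000 responses. Analyse the first pulse of each burst separately so it doesn't inflate the average. Keep the mouse at 37 °C, because cooling slows the channel further.

Before you start, check that the averaging window is shorter than the pulse interval, or record continuously with triggers. Above 100 Hz, a 10 ms window includes the next stimulus and some systems skip triggers. If a photodiode is handy, confirm that pulse height holds at 200 Hz too.

Repeat 10 Hz after the fast runs. Recovery within a minute or so fits ChR2, whereas a lasting drop means checking fibre position, temperature and anaesthetic depth, and lowering the power in case of heating.

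If it still fades above 100 Hz, record that as your result and collect the main data at 10 to 50 Hz. Reliable following at several hundred hertz calls for a faster opsin, such as Chronos or f-Chrimson.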